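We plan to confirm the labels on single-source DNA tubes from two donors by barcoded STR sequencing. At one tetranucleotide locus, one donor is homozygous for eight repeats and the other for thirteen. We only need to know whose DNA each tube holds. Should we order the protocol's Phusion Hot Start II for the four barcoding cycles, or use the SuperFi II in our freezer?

Swapping enzymes with matching specifications can change errors that those specifications don't describe. SuperFi II can produce about twice Phusion's stutter during barcoding, and consensus leaves that ratio intact. This matters when a faint real allele must be distinguished from a slipped copy of its neighbour.

Your tubes each contain one person's DNA, though, and the candidates are five repeats apart. Even doubled stutter leaves a dominant eight with a few sevens, or a dominant thirteen with a few twelves. Neither could be mistaken for the other. Use the SuperFi II you have, and assign each tube by its main allele.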